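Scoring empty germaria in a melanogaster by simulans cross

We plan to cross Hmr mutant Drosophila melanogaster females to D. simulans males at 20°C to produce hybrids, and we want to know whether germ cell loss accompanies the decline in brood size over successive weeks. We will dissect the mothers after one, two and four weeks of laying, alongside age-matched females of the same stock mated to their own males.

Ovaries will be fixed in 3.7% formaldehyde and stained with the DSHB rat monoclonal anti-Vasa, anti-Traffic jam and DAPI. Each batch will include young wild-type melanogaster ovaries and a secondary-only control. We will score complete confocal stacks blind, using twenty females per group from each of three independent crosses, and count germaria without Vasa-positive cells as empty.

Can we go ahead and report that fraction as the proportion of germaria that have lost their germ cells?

The ovaries you are staining belong to the mothers, which are pure melanogaster whichever males they mated with. Any worry about the antibody recognising simulans Vasa, or about the rudimentary gonads of hybrids, therefore doesn't apply here.

The main way to get a falsely empty germarium is to miss cells that are there. A normal germarium holds two or three stem cells and several cysts, making dozens of Vasa-positive cells, and even a lone survivor is roughly ten microns across. It should appear in several sections of a complete stack. Failed staining would show in your young wild-type ovaries, while Traffic jam and DAPI let you recognise a germarium without relying on Vasa and give some reassurance that antibodies got in. A germ cell could in principle persist with no detectable Vasa, but the protein is abundant, and nothing in this cross suggests it would vanish from every surviving cell in a germarium.

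Sampling is also comfortable. At around thirty ovarioles per female, sixty females offer up to about 1,800 germaria per group. Those from one female will tend to resemble each other, so your precision depends more on the females and the three crosses, but I would still expect a rise from a few percent to ten or twenty percent to be clear. Loss extensive enough to account for a marked fall in brood size would probably be at least that large.

Ageing and the Hmr background could each cause germ cell loss, but both are shared by your age-matched females mated to their own males. The one-week sample also gives you a baseline for any germaria that were empty from early on. Broods could shrink for other reasons, such as sperm running out or hybrids dying, but you are asking whether germ cell loss accompanies the decline, and those possibilities don't change what an empty germarium means.

So yes, go ahead and report that fraction as the proportion of germaria that have lost their germ cells. I am confident the design supports it.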